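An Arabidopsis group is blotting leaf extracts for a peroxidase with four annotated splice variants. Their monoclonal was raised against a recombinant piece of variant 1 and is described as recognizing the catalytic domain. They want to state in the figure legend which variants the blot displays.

The immunized animal encountered the whole recombinant piece, so the epitope may lie in spliced sequence outside the named domain. Binding consequently follows shared sequence, which labels cannot reveal. Translate all four variants, merge identical proteins, and align them against the complete immunogen. Expect full matches to bind. Partial matches, including those sharing only the beginning of a tail, may also bind. Express these with tags and compare monoclonal and anti-tag signals on one blot. List the variants giving both signals, along with the full matches, and exclude those giving tag alone.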